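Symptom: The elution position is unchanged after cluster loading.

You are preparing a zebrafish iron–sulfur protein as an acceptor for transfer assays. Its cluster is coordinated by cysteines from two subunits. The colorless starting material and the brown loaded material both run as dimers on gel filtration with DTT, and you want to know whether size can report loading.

Possible cause: Adventitious metal may already bridge the starting material. Zinc is invisible in the spectrum and can withstand DTT, so this dimer need not be apo.

Remedy: Leave an aliquot overnight at room temperature in 100 mM dipicolinic acid, 25 mM MOPS, pH 7.0, and rerun it beside a concentration-matched control. Check that a folded mutant lacking the bridging cysteines is monomeric, and that anaerobic reloading after chelator removal restores wild-type dimer. If everything agrees, use stripped monomer as your acceptor. Pairing that survives mutation and confirmed metal removal is probably intrinsic.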